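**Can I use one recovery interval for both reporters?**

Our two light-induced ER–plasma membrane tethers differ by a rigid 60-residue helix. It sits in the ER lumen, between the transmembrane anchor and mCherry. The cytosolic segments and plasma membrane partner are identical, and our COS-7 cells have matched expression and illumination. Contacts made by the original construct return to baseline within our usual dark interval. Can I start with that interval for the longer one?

**Best answer**

Yes. A rigid spacer matters when it lengthens the bridge between the membranes. Contacts then form faster, grow larger, dissolve more slowly and leave more behind. Your helix is inside the ER lumen, so it adds no reach across the cytosolic gap, and both constructs build the same bridge.

Keep your existing interval and analysis. Record a baseline, stimulate, follow contact area with non-activating light, and make the routine check that it has returned to baseline before the next pulse. This insertion gives you no reason to schedule extra waiting.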